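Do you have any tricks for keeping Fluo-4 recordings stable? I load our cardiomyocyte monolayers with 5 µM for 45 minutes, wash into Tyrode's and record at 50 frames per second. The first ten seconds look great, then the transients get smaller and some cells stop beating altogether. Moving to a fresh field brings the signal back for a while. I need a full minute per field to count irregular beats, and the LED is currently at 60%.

Turn the light down first. Fading that resets in a fresh field, together with cells stopping, points to bleaching and phototoxicity. Your fairly heavy loading probably contributes, because excess Fluo-4 sensitizes cells to light and buffers calcium.

- Start at 10% LED with 4×4 binning, exposure near 20 ms and more gain if needed. For counting beats, 25 frames per second is enough and lets you double the exposure and dim further.
- Load 1 to 2 µM with 0.02% Pluronic F-127 for 20 minutes, then wash and allow 20 minutes in the dark for de-esterification.
- Focus in transmitted light, close the field diaphragm to the recorded area and space fields well apart.
- Hold the Tyrode's at 35 to 37°C, with glucose and 1.8 mM calcium, since temperature drift changes rhythm.

To check the new settings, take brightfield movies before loading, after loading and after a minute of fluorescence. Slowing after loading implicates the dye or buffer, while slowing only after illumination means there is still too much light. Also compare the first and last 15 seconds in controls, because light damage can create the irregular beats you're counting. Mild fading with a steady rhythm is fine to correct afterward.

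If you still can't get a minute, try Cal-520 for its better signal, or count beats from brightfield motion.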